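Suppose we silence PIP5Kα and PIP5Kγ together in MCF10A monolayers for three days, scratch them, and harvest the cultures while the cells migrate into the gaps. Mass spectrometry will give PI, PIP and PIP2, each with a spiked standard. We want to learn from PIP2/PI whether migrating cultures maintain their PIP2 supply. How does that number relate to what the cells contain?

Each corrected signal equals cell number times lipid per cell. Division cancels cell number, so, relative to control:

Fold change in PIP2/PI = fold change in PIP2 per cell ÷ fold change in PI per cell.

Thus 0.8/0.8 looks exactly like 1/1. This knockdown lowers measured PI per sample without significantly reducing viability, so you cannot assume a denominator of one.

Compare PI, corrected only against its standard, across at least three matched experiments. Unless its confidence interval excludes a consequential shift, or an independent normalizer proves precise enough, call PIP2 maintenance undetermined and inhibit the scratched monolayers for 30 minutes instead, rechecking PI.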